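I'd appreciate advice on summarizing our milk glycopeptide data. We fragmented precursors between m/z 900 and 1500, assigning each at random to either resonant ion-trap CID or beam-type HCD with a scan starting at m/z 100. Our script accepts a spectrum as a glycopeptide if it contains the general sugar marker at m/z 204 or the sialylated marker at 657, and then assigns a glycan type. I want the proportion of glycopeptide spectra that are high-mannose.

Base that proportion on the HCD scans. Resonant CID loses fragments below roughly a quarter to a third of the precursor m/z, which here removes 204. Sialylated glycopeptides can still pass your filter through 657, but high-mannose ones lack that marker and drop out, so pooling understates them.

Tabulate glycan type against fragmentation mode to confirm the imbalance. Then calculate p = k/N, for k high-mannose HCD spectra among N accepted HCD spectra, with standard error √[p(1−p)/N]. To check the cause, impose the trap's cutoff on your HCD spectra and see which types your script still accepts.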